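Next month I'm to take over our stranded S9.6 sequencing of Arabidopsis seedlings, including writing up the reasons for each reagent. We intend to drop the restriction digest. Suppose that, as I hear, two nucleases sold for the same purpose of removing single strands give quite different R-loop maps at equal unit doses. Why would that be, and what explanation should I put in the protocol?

The difference is real. Given 5 U per 100 µl overnight at 37 °C, mung bean nuclease produces an Arabidopsis map that is sharply strand-specific and close to the restriction version. S1 produces a much poorer match, and known peaks are less enriched.

The cause is still an open question. On a synthetic half R-loop, the mung bean enzyme removes the single strand and cuts where hybrid meets duplex, leaving the hybrid fairly intact, whereas S1 moves the boundaries. That is suggestive, but a short digest of a model substrate doesn't establish what goes wrong in genomic DNA overnight. I therefore shouldn't write that S1 fails because it eats the hybrids. Nor can I say it would fail at every concentration.

I don't need a mechanism to choose the reagent. My entry will read: "Digest with mung bean nuclease at 5 U per 100 µl overnight at 37 °C, extract with phenol-chloroform, and sonicate to about 250 bp before immunoprecipitation. Do not use S1 at this dose, because its maps are less faithful."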